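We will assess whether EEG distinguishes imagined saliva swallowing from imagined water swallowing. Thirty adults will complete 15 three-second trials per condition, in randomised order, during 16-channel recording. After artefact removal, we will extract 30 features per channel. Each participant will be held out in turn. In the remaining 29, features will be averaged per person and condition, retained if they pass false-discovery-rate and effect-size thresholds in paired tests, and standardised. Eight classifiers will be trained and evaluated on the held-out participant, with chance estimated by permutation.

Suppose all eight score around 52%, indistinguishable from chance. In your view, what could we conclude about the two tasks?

This pipeline tests each of 480 features separately and lets the classifiers see only those that differ consistently across people. Selecting within the training set properly protects against leakage. However, classifiers can succeed by combining many features that are individually weak, and this filter removes such features before they can be combined.

Whether that matters depends on how high the bar is. With 29 participants and a 5% false discovery rate, an isolated feature needs a p value near 0.0001, corresponding to a paired effect size of roughly 0.8. The bar falls if many features differ, but it remains demanding for two closely similar imagery tasks with only 15 trials each. A feature with an effect size of 0.3 would rarely pass, yet twenty reasonably independent features of that size could give a combined effect of about 1.3. EEG features are correlated, which reduces that gain, but weak, distributed differences are just what one would expect here. Many folds could retain few features or none.

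Agreement among eight classifiers offers little reassurance, because they all receive the same filtered input. The permutation test shows that the pipeline performs at chance, but says nothing about what it discarded. Averaging and testing across people also misses patterns that differ between individuals.

The supported conclusion is therefore that this pipeline did not distinguish the tasks in new participants. It would not establish that they produce the same EEG activity, or that EEG cannot separate them.

Before collecting data, I would specify an additional regularised classifier, such as ridge logistic regression, using all features, with tuning nested inside the training folds. Report the number of features retained per fold, the handling of empty folds and confidence intervals on accuracy. Chance performance without the filter would be better evidence against a useful pattern shared across people.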